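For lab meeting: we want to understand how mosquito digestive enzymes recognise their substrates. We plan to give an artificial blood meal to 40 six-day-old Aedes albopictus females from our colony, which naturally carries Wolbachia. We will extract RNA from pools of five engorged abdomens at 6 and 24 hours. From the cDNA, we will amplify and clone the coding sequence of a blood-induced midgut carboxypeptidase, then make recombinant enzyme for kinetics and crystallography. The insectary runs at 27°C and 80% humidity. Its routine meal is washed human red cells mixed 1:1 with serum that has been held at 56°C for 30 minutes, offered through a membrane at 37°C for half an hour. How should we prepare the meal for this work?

What does the meal have to accomplish? I need it to make females engorge and switch on a midgut gene so that I can recover its coding sequence. The kinetics and crystallography will use recombinant protein, so the meal matters only if it prevents cloning or changes what I clone.

Could heating the serum weaken induction? Holding it at 56°C for 30 minutes inactivates complement and some other labile proteins, but leaves the bulk protein available for digestion. The red cells add abundant haemoglobin and supply the nucleotides that encourage engorgement. Even somewhat weaker induction would leave enough template for PCR, and I am not measuring expression levels.

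Does Wolbachia change that? Blood composition can affect reproduction in mosquitoes carrying the symbiont, but I am collecting abdomens within a day and measuring neither eggs nor bacterial density. An effect on transcript abundance would not alter the encoded enzyme.

Might serum inhibitors or serum carboxypeptidases distort the kinetics? They could if I were assaying gut extracts. Here only a DNA sequence passes from the mosquito to the expression host, so no meal protein reaches the assay.

Could the blood interfere with cloning? Haem can inhibit reverse transcription and PCR, but ordinary RNA purification handles engorged abdomens well. Washed red cells contribute mostly residual globin RNA, and gene-specific primers should not amplify human or Wolbachia sequences. The usual sequencing of the clone will establish its identity.

Could I miss the transcript or run short of mosquitoes? Sampling at 6 and 24 hours covers both early and later digestion, and I do not need to hit the peak. Six-day-old females should feed readily, and I need only ten of the 40 to engorge to have one pool of five at each time.

I would use the routine meal unchanged: washed human red cells mixed 1:1 with the heat-treated serum, offered through the membrane at 37°C for half an hour. I am highly confident that it will yield cDNA suitable for cloning the carboxypeptidase.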